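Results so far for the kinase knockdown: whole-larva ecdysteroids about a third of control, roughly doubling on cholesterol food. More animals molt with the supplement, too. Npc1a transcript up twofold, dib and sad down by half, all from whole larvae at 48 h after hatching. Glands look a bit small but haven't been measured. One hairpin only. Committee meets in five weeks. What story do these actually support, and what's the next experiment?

Your data support a modest story: this hairpin lowers ecdysteroids and impairs molting, and cholesterol partly relieves both. They don't yet show that the kinase controls cholesterol transport. My best bet is a generally underperforming gland, through poor growth or reduced steroidogenic gene expression, since extra substrate can raise hormone and buy one molt even when the whole pathway is weak.

The transcripts can't settle it. Because dib and sad are largely gland-specific in larvae, smaller glands alone could halve them. Npc1a is widely expressed, so its rise may come from other tissues, and it can also rise when enzyme expression is low. Also, 48 h after hatching is around the second molt in controls, so a developmental delay could shift both transcripts and hormone. Doubling brings you to about two thirds of control, but you need supplemented controls to know whether that response is unusual.

The next experiment is to repeat the phenotype with a nonoverlapping hairpin and measure the glands in the same animals. Order stocks today, and start with your existing line while you wait. Resynchronize larvae at a molt they all complete, then image 10 to 15 glands per genotype for area, cell number and nuclear size. Stain some with filipin, including Npc1a knockdown as a positive control, and others for Dib or Sad by antibody or in situ.

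Small glands with normal signal per unit area would favor a growth defect, making insulin/TOR signaling the follow-up. Weak enzyme signal in reasonably sized glands would favor regulation of the synthesis pathway. Bright sterol puncta would give you a real reason to pursue trafficking.

Use the first two weeks for crosses and imaging, and the next two for three replicate feedings with vehicle, cholesterol, 7-dehydrocholesterol, ecdysone and 20-hydroxyecdysone in all genotypes. Score the furthest stage reached, comparing each sterol with ecdysone at third instar, or later if your larvae arrest later. Near-normal development on cholesterol would favor a supply defect. Rescue by hormone would confirm that steroid shortage limits molting, and if the sterols fall well short of it, suspect a later block or a broadly weak pathway. If the second hairpin is late, gland-specific CRISPR or an existing mutant can follow.

For the committee, I'd say, "We have a candidate kinase needed for normal ecdysteroid levels, and I'm testing whether it acts through gland growth."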